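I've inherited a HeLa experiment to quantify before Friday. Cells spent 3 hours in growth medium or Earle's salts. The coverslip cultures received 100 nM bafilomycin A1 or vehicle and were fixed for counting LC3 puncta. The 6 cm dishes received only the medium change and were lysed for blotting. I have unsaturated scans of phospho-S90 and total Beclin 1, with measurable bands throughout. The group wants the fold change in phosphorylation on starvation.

These bands arise because starvation drives kinases, chiefly MK2 and MK3, to phosphorylate Beclin 1 at S90. Each lysate preserves the response to whatever its own dish experienced, so I need to know what went into those dishes.

Bafilomycin would matter if the blotted cells had received it. At 100 nM for 3 hours it can raise phospho-S90 even in full medium, probably by way of reactive oxygen species, and a treated fed reference would then shrink the apparent response. Here the drug went only onto the coverslips. The lysed cells never met it, so my fed lane is a proper baseline and the ordinary comparison is right.

I'll subtract local background and divide each phospho-S90 band by its total Beclin 1 band. Then I'll divide the starved ratio by the fed ratio within each replicate and report those fold changes with their spread. The puncta counts can go in their own panel. The scans I already have are enough for Friday.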